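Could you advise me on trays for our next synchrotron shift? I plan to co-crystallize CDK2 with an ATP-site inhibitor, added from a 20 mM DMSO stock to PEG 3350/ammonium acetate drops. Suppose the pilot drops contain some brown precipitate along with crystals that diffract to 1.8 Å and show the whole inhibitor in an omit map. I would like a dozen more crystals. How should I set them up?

Repeat the pilot conditions, DMSO included. Stock solvent becomes a concern when drops fill with precipitate and grow nothing, as happens with CK2α1 and inhibitor 108600 in PEG/ammonium sulfate. That pair crystallizes when a Cremophor EL, ethanol and PEG 400 mixture replaces DMSO.

Your drops would already be supplying well-diffracting crystals with the ligand bound. Whatever the brown material is, it isn't blocking your structure, and changing solvent could cost you a working condition. Set a full tray with the same stock, volumes and temperature, and harvest the best twelve crystals.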